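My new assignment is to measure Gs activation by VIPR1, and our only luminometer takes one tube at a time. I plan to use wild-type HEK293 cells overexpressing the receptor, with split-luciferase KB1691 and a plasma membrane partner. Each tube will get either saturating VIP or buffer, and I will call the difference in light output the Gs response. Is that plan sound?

It isn't yet. VIPR1 also activates Gq/11, which adds its own signal to surface KB1691 recruitment, whether I read tubes or plates. My buffer tubes can't correct for something that VIP triggers.

I need tubes preincubated with the Gq/11 inhibitor YM-254890, at 1 µM for 30 minutes at 37 °C, with the drug left in while I read. Partner tubes get 0.1% DMSO. I'll record both over time and report the response remaining under inhibitor as my Gs estimate, accepting that any real Gq/11 input to Gs is lost too.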